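Poor expansion of a yeast gene array looks like a call for stronger Cas9 guides. Yet strong DNA nicks on both flanks can add fewer repeats than one strong and one moderate nick, possibly because simultaneous breaks prevent useful repair.

Likewise, bacteria are broken with ultrasound to make protein-synthesising extracts, but doubling the optimal energy lowers activity. A warm incubation and second spin help restore it, perhaps by clearing debris. In both cases, extra force costs product.

**Exercise**

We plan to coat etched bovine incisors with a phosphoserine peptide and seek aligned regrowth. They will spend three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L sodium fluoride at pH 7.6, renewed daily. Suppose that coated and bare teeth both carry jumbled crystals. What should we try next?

**Solution**

Growth is being forced at one high setting, where competing processes can outrun the wanted one. Supersaturation corresponds to nick strength or ultrasound energy, and aligned mineral to repeats or activity. Spontaneous precipitation is probably swamping the surface, so we could discard a good peptide. Unlike the extract, these teeth have no established rescue treatment.

Strongly supersaturated buffer can hide a capable template, even with trace fluoride. Keep the peptide and start fresh specimens in artificial saliva, alongside uncoated and unmodified-peptide controls. Replace it daily and section at three and six days. Judge the coating on day six, looking for aligned crystals continuous with the enamel and for recovered hardness.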